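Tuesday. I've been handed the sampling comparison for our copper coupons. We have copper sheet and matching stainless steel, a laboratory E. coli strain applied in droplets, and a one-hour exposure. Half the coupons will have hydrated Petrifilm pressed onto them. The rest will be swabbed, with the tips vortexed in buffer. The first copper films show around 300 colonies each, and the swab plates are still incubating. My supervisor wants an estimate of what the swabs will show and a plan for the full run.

A quick answer of "about 100, since some cells stick in the tip" would probably be far too high. That reasoning suits steel, where the methods come close. For copper I should allow a 100- to 1,000-fold drop, so I predict zero to three colonies, even with all the buffer plated. The likely cause is that injured cells recover on the film's gel but cannot withstand rubbing and vortexing. That mechanism is unproven, and the factor varies widely, so I need our own value.

For the full run, I'll use one coupon per sample, with equal areas and matched timing, medium and incubation. I'll plate every drop and enlarge the areas if necessary. Empty plates go down as below detection, making the gap a lower bound.

Then I'll work out G = mean log10(film) − mean log10(swab) for each metal, followed by G(copper) − G(steel). If steel's G is large, I'll examine my collection technique. Each method gets its own efficacy figure, and I expect film to make the copper look weaker.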